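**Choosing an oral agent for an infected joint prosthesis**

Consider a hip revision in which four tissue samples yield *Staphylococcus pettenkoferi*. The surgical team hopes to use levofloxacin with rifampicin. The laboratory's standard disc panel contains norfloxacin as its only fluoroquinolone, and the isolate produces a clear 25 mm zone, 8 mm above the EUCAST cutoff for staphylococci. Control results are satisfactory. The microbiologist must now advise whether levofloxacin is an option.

A shared cutoff works only if resistance pushes each species below it. *S. pettenkoferi* typically produces norfloxacin zones near 36 mm, and levofloxacin-resistant isolates may fall only as far as 22–25 mm. The informative comparison in this case is therefore the 11 mm shortfall from the species' norm. Satisfactory controls show only that the test was performed properly.

The laboratory should defer its answer and determine the levofloxacin minimum inhibitory concentration (MIC). EUCAST version 15 classifies values above 1 mg/L as resistant, and values above 0.001 up to 1 mg/L as "susceptible, increased exposure". Resistance confirmed by a second method takes precedence over the disc. Without an MIC, the report should read "not determined" and explain why.

Passing zones under roughly 30 mm warrant this approach, and in bone infection direct testing is worth considering whatever the diameter. Most passing screens are nevertheless correct. Evidence for the 30 mm figure is sparse, and laboratories should assess it by plotting zones against MICs for this species alone.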